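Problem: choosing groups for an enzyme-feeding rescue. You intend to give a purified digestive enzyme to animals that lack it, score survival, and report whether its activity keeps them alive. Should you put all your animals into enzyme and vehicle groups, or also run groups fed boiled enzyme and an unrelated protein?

Run all four. Protein without activity partly rescues pectinase-null leaf beetle larvae, and wherever that happens, enzyme versus vehicle exaggerates what catalysis does. Check for this risk in your animals by piloting vehicle against serum albumin at the planned enzyme mass.

In the main run, match protein masses and wetting agent, and confirm that the boiled enzyme is inactive. Read catalysis from active versus boiled, and the protein benefit from albumin versus vehicle. If albumin helps in the pilot, enlarge the groups, allowing about four times the animals for half the gap.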